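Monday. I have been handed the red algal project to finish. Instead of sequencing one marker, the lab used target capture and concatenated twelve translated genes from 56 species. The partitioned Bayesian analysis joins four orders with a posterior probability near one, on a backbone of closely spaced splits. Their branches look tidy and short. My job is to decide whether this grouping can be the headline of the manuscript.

What else could put those orders together? If faster lineages attract each other, the slow ones get left in a heap, sharing only ancestral residues. Twelve genes don't protect me, since extra sites can reinforce a bias. Dropping the worst branch won't settle it either, because moderately fast ones remain. I need to know whether a divergence ranking, made without our tree, picks out these four orders.

I'll start with a chi-square test of each species' composition against the mean, remembering that a pass speaks only to composition.

Then I'll tally unique substitutions at columns invariant in all but one or two species, counting two changes in a column only when clearly independent.

For a second measure, I'll generate 100 random sequences of alignment length with average amino acid frequencies. Each goes separately into a parsimony search with 20 random addition orders. I'll log its attachment, stems included, since such sequences favor divergent branches.

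The part I mustn't skimp on is removing whatever attracts at least 5% and going again, probably for four rounds. Only then will the moderate branches show. When few taxa remain, chance approaches that cutoff, so I'll compare ranks.

Relatives hide each other's divergence, so I'll redo both measures with each remaining lineage's slowest species, counting only single unique substitutions and keeping a few outsiders to identify conserved columns. I'll reestimate likelihood branch lengths, compare terminals with internodes, and map known functional differences too.

If our orders keep ranking slowest, especially with the next slowest as their sister, I'll write "indistinguishable from artifact", which doesn't mean false. The same goes if function predicts them or they are locally the fastest. If they cut across those patterns and survive model and sampling changes, I'll accept them provisionally. The cutoff is heuristic and the evidence comes mainly from one protein, so I'll also look for shared indels and introns.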